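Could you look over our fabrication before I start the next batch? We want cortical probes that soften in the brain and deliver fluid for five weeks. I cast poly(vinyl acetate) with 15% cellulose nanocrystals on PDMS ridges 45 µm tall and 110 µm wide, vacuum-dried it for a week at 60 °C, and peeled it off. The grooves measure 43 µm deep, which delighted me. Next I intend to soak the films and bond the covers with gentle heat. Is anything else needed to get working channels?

Your 43 µm was measured before the film met water or a cover. Sealing will probably leave only 10–20 µm, however faithful the casting looks.

Recast with ridges about 50 µm wide, because at your width the softened roof can adhere to the floor after implantation, even in well-made devices. Once the film is dry, keep it on the mold and heat-press it between PTFE sheets at 90 °C for an hour. The grooves will start a little shallower but hold their shape. There is no settled pressure, so use the lightest that gets trial pieces through bonding. Cool before demolding, and press the cover on its own slab.

Give both layers an overnight soak in deionized water at 20 °C, then align and bond them for 15 minutes at 50 °C. Take your depth from sections of sealed spares. Blow air through every probe under water, and reject it unless bubbles come only from the outlets.

Support for that width comes from very few animals, so confirm that your probes still flow at five weeks.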